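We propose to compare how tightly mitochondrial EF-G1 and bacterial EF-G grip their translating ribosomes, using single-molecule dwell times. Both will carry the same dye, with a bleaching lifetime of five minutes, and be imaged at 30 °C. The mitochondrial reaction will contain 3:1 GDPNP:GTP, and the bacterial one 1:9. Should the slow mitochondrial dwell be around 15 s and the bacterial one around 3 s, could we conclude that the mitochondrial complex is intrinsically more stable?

Bleaching is the obvious objection, but a five-minute lifetime barely shortens dwells of this size.

My concern is that the two proteins face different odds between an inhibitor and its competing substrate. When an arrested enzyme can reload without detaching, substrate frees it and inhibitor arrests it again. An apparently tighter grip can then be a property of the solution.

Here the mitochondrial factor gets the mixture that favours repeated arrest. Whether it responds that way needs testing, but the bacterial dwell will certainly be shorter than it would be at 3:1, so you could credit evolution with a difference made by pipetting.

Bacterial EF-G alone spans roughly your proposed gap between these ratios. Its long events grow in duration as well as frequency, probably because it leaves the stall by exchanging GDPNP for GTP on the ribosome.

Please measure both factors at 1:9, 1:2 and 3:1, with identical total nucleotide and GTP-only controls. Estimate a slow lifetime and a slow fraction independently for every condition. Compare the factors at matched ratios, and reserve "intrinsic" for a lifetime that stays flat across the series.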